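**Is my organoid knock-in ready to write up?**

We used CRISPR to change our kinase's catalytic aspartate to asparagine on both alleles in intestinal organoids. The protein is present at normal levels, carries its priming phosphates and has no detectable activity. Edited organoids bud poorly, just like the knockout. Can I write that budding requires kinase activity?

**Best answer:** Most people would confirm this in more clones, but each carries the same substitution, which may also disturb conformation. In PKCα, D463N and D463H are both primed and inactive, yet D463N binds ATP over 1,000-fold more weakly than wild type and behaves differently, while D463H mimics or exaggerates wild type.

Knock in a second inactive substitution, titrate ATP binding for both mutants and wild type, and compare budding at matched protein levels. If either buds normally, catalysis is dispensable in that setting. Findings vary between labs, so check which mutant retains normal regulation in your organoids.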